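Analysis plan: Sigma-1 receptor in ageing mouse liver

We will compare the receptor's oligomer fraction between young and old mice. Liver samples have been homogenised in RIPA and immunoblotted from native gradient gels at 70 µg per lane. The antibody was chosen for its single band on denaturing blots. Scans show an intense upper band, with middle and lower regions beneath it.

We will provisionally exclude the upper band. Heavy RIPA loads can produce background there despite clean denaturing blots, and counting it could mask age differences.

Because this expectation comes from cultured cells, we will compare wild-type and knockout liver at 25 and 70 µg, accepting only regions absent from the knockout. Fading with dilution is insufficient evidence. We will also check that intact hepatocytes given 2 µM BD-1047 for three hours shift signal from the lower region to the middle. If the controls agree, each animal's extracted oligomer fraction will be middle/(middle + lower).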